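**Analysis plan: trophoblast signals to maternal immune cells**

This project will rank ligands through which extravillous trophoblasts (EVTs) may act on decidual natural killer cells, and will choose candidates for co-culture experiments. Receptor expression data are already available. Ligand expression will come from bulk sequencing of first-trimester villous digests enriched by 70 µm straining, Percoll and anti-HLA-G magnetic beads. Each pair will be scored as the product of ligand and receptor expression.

Standard practice would treat the bead-bound fraction as pure EVTs, but it can also contain multinucleated syncytiotrophoblast fragments with weak HLA-G staining. Because these are large and highly secretory, slight contamination could push syncytial ligands up the ranking and misdirect the co-cultures.

We will therefore score only samples separated by size before lysis. For each eluate, we will image a Hoechst-stained aliquot and record object diameters and nuclear numbers. Small mononucleated cells will be collected by micropipette, and large fragments will be pooled for a separate comparison library. A sample will qualify when a recount finds no fragments among 600 objects, which bounds their frequency at about 0.5% with 95% confidence.

Since this procedure rests on limited evidence, we will verify that each EVT library has high HLA-G and MMP2 and far less CGB-family RNA than the fragments. Candidates expressed much more strongly in fragments will require confirmation in tissue sections. CSH1 and PSG transcripts alone will not disqualify a sample, as EVTs also express CSH1 and several PSG genes.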